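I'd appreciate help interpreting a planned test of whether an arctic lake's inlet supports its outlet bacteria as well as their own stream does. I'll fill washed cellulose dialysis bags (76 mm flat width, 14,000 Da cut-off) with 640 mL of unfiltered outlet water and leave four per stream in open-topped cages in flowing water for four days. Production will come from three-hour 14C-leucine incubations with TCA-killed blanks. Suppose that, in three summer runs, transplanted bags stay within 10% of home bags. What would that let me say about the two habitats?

Both sets of bags start with the same water, so we first ask whether they could agree simply because the inlet never gets in. A 76 mm flat width makes a cylinder about 2.4 cm in radius, with 1.2 mL behind each square centimetre of membrane. With a rough small-solute permeability of 0.0001 cm per second, we get an exchange time of a few hours. Imperfect internal mixing might stretch that towards a day, but the current rocks the bags and refreshes their surfaces. Masking would require exchange to take most of the four days or longer, which is unlikely.

Next, what doesn't cancel? Both sets keep outlet particles, large polymers and grazers, while inlet particles and polymers stay outside. Retained material may feed some production, so we aren't comparing the streams' particulate food supplies. However, sugars, amino acids, inorganic nutrients and much of the dissolved organic matter can cross, and temperature follows the stream quickly. Four days gives leucine incorporation time to respond to these. We should run each assay at its own stream's temperature to preserve that part of the comparison.

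With production well above blanks and agreement within 10% in all three runs, we can reasonably say that the inlet's temperature and diffusible chemistry together support production by outlet bacteria about as well as the outlet's do, over four summer days. That does not require identical chemistry, or show that those bacteria would persist in competition with the inlet's own community.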